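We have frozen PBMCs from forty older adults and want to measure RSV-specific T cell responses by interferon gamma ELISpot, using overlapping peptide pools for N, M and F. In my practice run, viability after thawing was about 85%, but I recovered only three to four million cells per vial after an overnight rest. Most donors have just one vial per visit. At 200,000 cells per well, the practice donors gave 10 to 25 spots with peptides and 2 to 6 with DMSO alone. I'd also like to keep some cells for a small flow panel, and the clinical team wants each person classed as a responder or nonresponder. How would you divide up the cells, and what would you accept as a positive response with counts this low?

I'd give the ELISpot priority, stay at 200,000 cells per well and use only the surplus for flow. Your viability is fine, and your counts are plausible for RSV in older adults.

Allocate each vial in this order:

1. Run N, M and F in triplicate, at 1 to 2 µg/mL per peptide for 18 to 20 hours (1.8 million cells).
2. Include four wells with matched DMSO, because every comparison depends on that background (0.8 million).
3. Add one PHA control well (50,000).
4. Use the remainder, roughly 0.3 to 1.3 million, for surface phenotyping. That is too few for dependable intracellular cytokine staining of responses this rare.

If a vial falls short, drop flow first, then combine N and M and report them separately from other donors' individual pool results. Keep triplicates, since chance alone moves a count of ten by about three spots.

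I'd call a pool positive when its mean is at least three times the DMSO mean and at least 10 spots above it, or 50 per million cells. Against a background of 4, a mean of 14 passes and 10 does not. This is deliberately conservative, so check it against DMSO replicates from your practice runs and fix it before unblinding. Also report a sensitivity analysis using twice background and five net spots. Samples with failed PHA or background above about 10 spots are unevaluable.

A responder would be anyone positive for at least one pool. Give the clinical team the net counts too, and explain that nonresponder means below threshold, since virtually all adults have had RSV. If they mean response to vaccination, also require a rise from baseline, commonly twofold.

Run each donor's visits on the same plate, with a control donor in every batch. It is also worth trying a nuclease during thawing and a shorter rest on practice vials, which may recover more cells for flow.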